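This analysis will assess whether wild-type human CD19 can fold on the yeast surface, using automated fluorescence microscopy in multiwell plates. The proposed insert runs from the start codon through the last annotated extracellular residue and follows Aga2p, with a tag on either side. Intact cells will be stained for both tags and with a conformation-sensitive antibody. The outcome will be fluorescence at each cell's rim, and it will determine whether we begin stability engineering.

The usual analysis would attribute dim antibody staining to the wild-type fold, but that overlooks the insert's ends. The native signal peptide and the 13 mostly hydrophobic residues next to the membrane strongly depress both tags and nearly erase conformational binding, and imaging measures that same surface protein.

The favoured reading is that these segments harm folding in addition to display. They may promote intracellular aggregation, or they may chiefly hinder delivery by sticking to membranes or being cleaved.

We will therefore image four constructs, retaining both segments, each alone, or neither (P20 to P278). Each will have three independent inductions and identical exposures. We will subtract background and report all three signals separately, since a ratio alone can hide poor display. Heated cells will check the antibody's dependence on folding.

Trimmed wild type displays well yet stains near background with the antibody, a remaining defect of its own stability and folding. We will advance the construct with the best binding and display, and begin mutagenesis only if its tags are strong while binding remains weak.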